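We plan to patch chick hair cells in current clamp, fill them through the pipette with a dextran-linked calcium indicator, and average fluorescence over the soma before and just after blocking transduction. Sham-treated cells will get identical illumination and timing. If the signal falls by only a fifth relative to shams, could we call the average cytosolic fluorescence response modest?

**Best answer:** People will mention bleaching, but your shams account for it. The subtler issue is that an average can disguise a strong response by mixing unlike contributions. Neurons firing at two opposite phases of a stimulus, for instance, can score as not following it at all.

With Fluo-4 AM, the disguise comes from apical dye, apparently trapped in organelles, that stays bright without transduction. One then measures the lower half of the cell, where breaking tip links roughly halves fluorescence.

That requires indicator inside organelles. AM esters cross membranes, whereas your dextran cannot, and it is delivered straight into the cytosol. During an acute recording, it has no such pool to fill. Keep your whole-soma average, and report a modest fall in cytosolic fluorescence under your recording conditions.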